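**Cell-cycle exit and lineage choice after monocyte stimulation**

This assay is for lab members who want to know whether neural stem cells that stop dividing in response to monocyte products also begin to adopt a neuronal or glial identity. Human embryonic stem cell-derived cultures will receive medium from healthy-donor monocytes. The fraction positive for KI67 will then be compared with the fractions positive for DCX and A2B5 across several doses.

Most people would take whichever culture is growing, treat it in Neurobasal/B27, and read lower KI67 with steady lineage markers as arrest without differentiation. For one such line at least, that conclusion depends on the base. KI67 drops in both Neurobasal/B27 and KnockOut DMEM/F-12/B27, but DCX and A2B5 climb only in the latter.

1. **Plate in KnockOut DMEM/F-12 with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic.** This choice affects both lineage readouts. Substituting 1% N2 for B27 preserves the response but greatly increases scatter between wells.
2. **Use cells below passage 10.** At passages 20–30, the A2B5 response is gone while the DCX and KI67 responses remain, so monocytes would appear to favour neurons alone.
3. **Prepare the stimulus without serum.** Culture 2 × 10^5 CD14+ monocytes per 200 µl of oligodendrocyte precursor cell spontaneous differentiation medium for 48 hours. RPMI with 10% serum produces no monocyte-specific effect in either base.
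4. **Apply 5%, 12.5% and 25% for eight days, changing 80% of the medium on day 4.** Pair each dose with identically incubated cell-free medium to account for the transferred medium itself.
5. **Record cell numbers along with percentages.** When proliferation slows, a marker's share can grow because other cells become scarcer. Describe increases as early lineage changes, since these markers do not demonstrate terminal differentiation.
6. **Check any flat result or new line in both bases on one plate.** Give low-passage cells 25% conditioned medium, 25% cell-free medium or a known differentiation inducer, and count on day 8. If neither base responds, a working inducer and viable monocytes are required before recording a negative for these conditions.
7. **Choose the cultures for the final analysis.** Relate KI67 to lineage using low-passage cells in a responsive base, and state any base dependence alongside the result.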